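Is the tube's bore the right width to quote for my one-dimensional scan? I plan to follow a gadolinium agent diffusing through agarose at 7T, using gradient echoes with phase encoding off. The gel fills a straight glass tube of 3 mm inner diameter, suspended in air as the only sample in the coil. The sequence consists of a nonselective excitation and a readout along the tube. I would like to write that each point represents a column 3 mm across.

A hasty correction borrowed from brain line scanning would overstate your width. In humans at 7T, a line defined by two vendor saturation slabs is wider than their gap, because surrounding tissue still gives signal and is summed into the readout. Your column is bounded by glass and air, and saturation plays no part in defining it. There is no surrounding material to contribute, so the bore sets the width. Run the scan as you describe and quote a diameter of 3 mm.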